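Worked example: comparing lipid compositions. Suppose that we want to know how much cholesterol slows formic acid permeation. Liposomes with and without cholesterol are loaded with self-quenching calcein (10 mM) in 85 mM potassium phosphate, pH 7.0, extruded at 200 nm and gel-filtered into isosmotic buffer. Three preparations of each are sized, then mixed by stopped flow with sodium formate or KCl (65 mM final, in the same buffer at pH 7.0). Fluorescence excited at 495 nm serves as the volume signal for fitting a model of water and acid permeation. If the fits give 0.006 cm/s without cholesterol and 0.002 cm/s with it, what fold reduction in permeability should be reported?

I'll follow the formate first. The salt raises the outside osmolarity, water leaves, and the calcein concentrates and dims. Neutral formic acid then enters, gives its proton to phosphate and stays as formate, drawing some water back. Sodium and potassium barely cross, so uptake stops as the lumen acidifies, at roughly 20 to 25 mM formate and pH 6.6 to 6.7. The recovery is therefore partial, but its rate reports acid entry.

Could those protons dim the calcein and distort the volume signal? Calcein is only modestly pH-sensitive over this range. Any effect would also follow the same acid entry in both preparations, so it would mainly alter the amplitude and largely cancel in a ratio of rates.

Cholesterol also slows water, so I wonder whether the reswelling could be water-limited. I estimate that water equilibrates in tens to a few hundred milliseconds, while these acid permeabilities imply a few tenths of a second to about a second. There is some overlap, but the KCl shots constrain water permeability separately for each composition, and the model includes it. Sizing accounts for differences in surface-to-volume ratio.

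I would report 0.006 divided by 0.002, a threefold reduction in formic acid permeability with cholesterol.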